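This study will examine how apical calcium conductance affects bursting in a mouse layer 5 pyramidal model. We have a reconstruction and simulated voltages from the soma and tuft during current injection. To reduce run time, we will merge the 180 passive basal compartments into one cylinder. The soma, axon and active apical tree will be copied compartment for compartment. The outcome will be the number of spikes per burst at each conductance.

The path from the soma to the apical calcium spike zone stays intact. Collapse can remove bursting when it shortens that path, which would justify trying a thin, active coupling compartment. Merging passive basal branches leaves it unchanged, so we will use ordinary collapse.

From branch radii rᵢ and lengths lᵢ, we will set the basal radius to √(Σrᵢ²) and length to Σ(lᵢrᵢ)/Σrᵢ. We will multiply basal capacitance and leak density by the original-to-reduced basal area ratio, then confirm input resistance and firing against the reference before varying conductance.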